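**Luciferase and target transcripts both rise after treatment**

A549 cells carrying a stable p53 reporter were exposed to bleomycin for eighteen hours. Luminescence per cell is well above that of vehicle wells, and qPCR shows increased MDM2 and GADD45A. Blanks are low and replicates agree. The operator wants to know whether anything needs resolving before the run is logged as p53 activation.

**Action:** Log it as p53 activation. Bleomycin cuts DNA without evicting histones, so the standard interpretation holds.

**When to investigate:** Nucleosome-destabilizing intercalators, such as doxorubicin, can trigger integrated reporters independently of p53, and at least one also triggers endogenous targets. For those agents, matching readouts are insufficient, and you need paired p53-deficient cells with a control such as bleomycin. Reports of the effect vary among laboratories, so test it that way in your line if you use an intercalator. The present run needs no additional work.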